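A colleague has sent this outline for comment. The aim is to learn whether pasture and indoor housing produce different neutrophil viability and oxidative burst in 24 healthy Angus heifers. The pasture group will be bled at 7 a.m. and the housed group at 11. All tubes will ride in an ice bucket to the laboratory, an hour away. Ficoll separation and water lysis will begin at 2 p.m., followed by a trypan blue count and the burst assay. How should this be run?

The timetable needs changing first. Pasture blood would wait seven hours and housed blood three. Even at a steady 4°C, heifer blood that yields about 90% viable neutrophils through three hours yields about 80% by six, with lower burst. This plan could make pasture look harmful when the groups are really alike. The cells probably begin apoptosis as they wait, though they may instead become fragile and suffer during isolation. A short delay helps in either case.

1. Start isolation within three hours of bleeding the first animal. A 7 a.m. start means being at work on the blood by 10. Spread the herd over several mornings if necessary.

2. Put equal numbers from both groups in every batch and alternate them at the chute. Record bleeding and isolation times for each tube, and keep delays balanced even inside the three hours.

3. Replace the ice bucket with a cooler that holds 4°C. Direct contact with ice can make cells clump.

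4. Use either ACD or EDTA throughout. Viability declines alike in both, so changing tubes gains no time.

5. Replace trypan blue, which scores early apoptotic cells as alive, with annexin V and propidium iodide. Exclude only debris, identify neutrophils with CH138A antibody and count the double-negative ones as viable.

6. If a longer wait seems unavoidable, test it beforehand. Draw paired tubes from a few heifers, process one immediately, and give the other the actual journey and longest planned delay. Run both the staining and the burst assay. If results shift meaningfully, try a shorter delay first.

With these changes, expect storage to cost only a few points of viability. I recommend booking three mornings, each with four pasture and four housed heifers, and starting isolation by 10 each day.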